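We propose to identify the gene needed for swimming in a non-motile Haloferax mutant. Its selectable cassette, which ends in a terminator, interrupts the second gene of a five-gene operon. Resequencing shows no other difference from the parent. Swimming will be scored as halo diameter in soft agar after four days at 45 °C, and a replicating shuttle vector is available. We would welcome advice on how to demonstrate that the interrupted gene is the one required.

Most reviewers would ask about a stray mutation elsewhere, but the resequencing answers that.

My concern is that the natural test, putting the gene back, introduces a long stretch of DNA identical to the damaged region. Wherever two such copies share a cell they may recombine, and a treatment meant to replace one function may then restore its neighbours too. Here the cassette probably silences genes three to five. A crossover beyond the cassette could put the vector's promoter and an intact second gene in front of them. The cells might swim, with the marker still present, and you would assign gene two a role belonging to any of the other three.

Downstream expression can return in this way in every complemented clone, although recombination is only the probable explanation. That rests on one bacterial locus, so it needs checking in an archaeon.

Use the shuttle vector, but examine the complemented strains themselves. Measure transcripts of genes three to five by RT-qPCR in the cultures scored for swimming, including parent, mutant and empty vector. Look for integration by vector-to-chromosome junction PCR, and for loss of the cassette with primers outside the cloned region. If swimming returns while those genes remain silent, gene two suffices for rescue. If they are expressed again, make an unmarked in-frame deletion, complement it from a distant site with minimal shared sequence, and verify expression once more.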